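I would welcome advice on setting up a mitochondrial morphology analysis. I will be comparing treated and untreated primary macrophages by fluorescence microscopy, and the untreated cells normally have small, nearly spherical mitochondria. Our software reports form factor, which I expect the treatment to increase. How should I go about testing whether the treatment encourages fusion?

Pair the score with size measurements and a look at the objects themselves. Spherical mitochondria start near 1, and budding, unresolved crowding and lengthening all raise the value, so fission can pass for fusion.

Image both groups on the same day and compare object length and area. Then hide the labels and inspect the top scorers. Longer, smooth tubules point toward elongation, whereas small budded shapes among smaller fragments point toward fission. Write "less circular" for the increase, and add whichever interpretation both size and shape support.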